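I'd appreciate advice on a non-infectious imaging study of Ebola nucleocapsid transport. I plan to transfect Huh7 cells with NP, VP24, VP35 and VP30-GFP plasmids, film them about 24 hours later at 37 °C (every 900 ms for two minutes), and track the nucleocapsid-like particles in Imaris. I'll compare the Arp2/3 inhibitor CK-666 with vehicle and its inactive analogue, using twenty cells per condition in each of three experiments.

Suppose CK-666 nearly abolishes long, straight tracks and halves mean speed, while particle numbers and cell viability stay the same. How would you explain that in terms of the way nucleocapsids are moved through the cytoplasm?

The result would indicate that long-range movement of the nucleocapsid-like particles depends on Arp2/3-nucleated actin polymerisation, most likely through an actin comet tail that pushes each particle forward.

Arp2/3 starts new filaments as branches on existing ones. When it is activated on one side of a particle, the growing network presses against that surface and drives the particle along a persistent path, leaving a tail behind, much as it does for Listeria. CK-666 holds Arp2/3 in its inactive conformation, so new branches stop forming, existing filaments are capped and turned over, and the push is lost. Long, straight runs therefore disappear. Mean speed need only halve because particles still diffuse and jostle locally, and that motion, along with localisation error, registers as speed between frames.

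Could the particles have slowed simply because the cells were sick or assembly had failed? Unchanged viability and particle numbers argue against both, and normal movement with the inactive analogue would argue against a nonspecific chemical effect. The selective loss of directed runs is what you would expect from removing their driving force.

Since your system contains no VP40 or glycoprotein, it also shows that NP, VP24 and VP35, with VP30-GFP as the label, are enough to engage this host transport machinery. The tracks establish the dependence on Arp2/3, while the tail itself is an inference that you could visualise by co-imaging with a red LifeAct marker.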